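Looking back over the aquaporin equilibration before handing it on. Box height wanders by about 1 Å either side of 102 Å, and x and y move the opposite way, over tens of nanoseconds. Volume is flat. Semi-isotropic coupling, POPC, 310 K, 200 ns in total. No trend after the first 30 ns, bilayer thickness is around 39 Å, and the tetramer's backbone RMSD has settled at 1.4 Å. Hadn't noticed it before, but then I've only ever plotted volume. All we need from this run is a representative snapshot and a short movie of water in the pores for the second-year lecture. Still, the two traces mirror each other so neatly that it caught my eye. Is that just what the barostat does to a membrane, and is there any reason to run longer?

Yes, that's normal for a membrane under semi-isotropic coupling, and there's no reason to run longer. The bilayer's area fluctuates thermally, and the barostat lets the membrane plane and box height adjust separately. Because water and lipid are nearly incompressible, any gain in area is matched by a loss in height, which gives you mirrored traces and a flat volume.

A 1 Å change in 102 Å is about 1%, so x and y should each move about 0.5% the other way. Wandering over tens of nanoseconds is also expected, because lipid packing relaxes slowly. With no trend after 30 ns, a thickness appropriate for POPC and a 1.4 Å backbone RMSD, you have about 170 ns of usable trajectory.

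For the lecture, I'd do the following:

- Take the snapshot from the last 100 ns, choosing a frame with the box height near 102 Å and an unbroken water file. A top view shows the four separate pores, while a side view of one monomer shows the path through.
- Make the molecules whole, center the tetramer, rewrap and then fit on the backbone, so the protein holds still in the movie.
- Use a 5 to 10 ns stretch with frames every 10 to 20 ps, if you saved that often. Five hundred frames gives about 20 seconds at 25 frames per second.
- Show pore waters as spheres, updating the selection every frame, and mark the NPA asparagines and the aromatic/arginine constriction. Keep the hydrogens visible so students can see water reorient at the center.
- Color one water that crosses completely, since single-file motion otherwise looks like jiggling. Search all four monomers for the best example, and mention that movement goes both ways without an osmotic gradient.

If your saved frames are too far apart to follow individual waters, a 5 to 10 ns continuation from the final checkpoint, saving every 2 to 5 ps, will give you smoother footage.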